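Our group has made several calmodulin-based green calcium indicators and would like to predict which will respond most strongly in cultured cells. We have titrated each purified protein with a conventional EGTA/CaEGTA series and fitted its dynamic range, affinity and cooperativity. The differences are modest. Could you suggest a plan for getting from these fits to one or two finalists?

The usual route is to adjust each fitted range for resting calcium and keep the highest, but this carries over a baseline measured without magnesium. At millimolar levels, Mg²⁺ can increase the calcium-free emission of GCaMP-type proteins severalfold and leave saturated emission untouched. Because one mutation can transform that response, your near ties remain unresolved.

1. Read equal amounts of every protein with zero and saturating calcium, each with and without 1 mM free Mg²⁺. Match cytosolic pH and correct for chelation.

2. Rank by R = Fsaturated/Fcalcium-free in magnesium. This is the decisive comparison. Also divide the baseline with magnesium by the baseline without it to get M. If the maximum is unchanged, an M of 3 cuts R to a third.

3. See whether the order survives from 0.5 to 2 mM, and refit affinity and cooperativity in magnesium before making any resting-calcium adjustment.

4. Check saturated brightness, then image the finalists together using ionomycin and a physiological stimulus.

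This behavior is established for only a handful of close relatives, so test each of your indicators individually.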